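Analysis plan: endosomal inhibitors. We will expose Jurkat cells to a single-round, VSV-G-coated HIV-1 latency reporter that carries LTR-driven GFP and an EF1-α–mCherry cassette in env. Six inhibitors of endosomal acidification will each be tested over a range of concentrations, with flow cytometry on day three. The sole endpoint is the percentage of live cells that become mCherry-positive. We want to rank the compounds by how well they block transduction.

A cassette between the tat/rev coding exons can deplete Tat and Rev, making proviruses look latent. Labs differ in what they find, so a latency study would check tat/rev RNA against the parent vector and move the cassette downstream if levels were much lower. Our endpoint, however, only counts transduced cells, and EF1-α drives mCherry without either protein. We will therefore use the vector as it is, divide each mCherry-positive percentage by the vehicle value, fit concentration-response curves, and rank the compounds by IC50.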